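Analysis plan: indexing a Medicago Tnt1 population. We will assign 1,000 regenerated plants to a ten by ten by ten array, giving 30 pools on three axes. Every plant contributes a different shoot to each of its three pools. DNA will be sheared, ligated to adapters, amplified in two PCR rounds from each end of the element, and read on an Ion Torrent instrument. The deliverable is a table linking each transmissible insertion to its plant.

Calls will rest on replication across axes. We will not require two junctions or a typical read count, because either rule would remove real insertions. Junctions differ in amplification efficiency, and a roughly 10% disadvantage per cycle leaves only about 1% of the yield after 40 cycles. That handicap follows the junction into every pool, so even a faint site should recur.

1. Verify element bases beyond the primer, convert both junctions to one coordinate, and sum their reads.
2. Multiply each count by the mean pool total divided by that pool's total.
3. Set a low detection floor from background in unrelated pools.
4. Call sites exceeding it in exactly one pool per axis, even if only one end appears. Counts need not match closely.
5. Label single-axis sites probably somatic, since the shoots were sampled separately. Hold two-axis and shared sites for genotyping.

End bias depends on the protocol, so we will measure ours among three-axis calls. Progeny tests will include weak and one-ended sites, because replication only implies inheritance.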